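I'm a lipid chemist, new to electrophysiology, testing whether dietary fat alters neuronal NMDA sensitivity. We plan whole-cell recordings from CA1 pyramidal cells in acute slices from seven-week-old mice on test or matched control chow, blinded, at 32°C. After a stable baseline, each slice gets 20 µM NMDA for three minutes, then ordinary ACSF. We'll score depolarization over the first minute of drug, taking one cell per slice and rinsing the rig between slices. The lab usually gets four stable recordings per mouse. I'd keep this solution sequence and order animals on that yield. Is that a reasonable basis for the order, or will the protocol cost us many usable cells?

Where could a cell drop out of this experiment? I start with slicing and patching. Seven-week-old tissue is routine, and the lab's yield should already include failed seals and drifting baselines. Could the diet change that yield? It might alter membranes a little, but nothing here suggests a large effect on patching.

What happens when the drug arrives? NMDA at 20 µM should depolarize CA1 cells and may make them fire heavily. Could that ruin a recording? Some cells may swell or lose access as sodium and calcium accumulate. But the dose is moderate, and injury builds with time. The score comes from the first minute, so I expect most of that trouble to come after the measurement.

What about the return to ordinary ACSF? Recovery may be slow or incomplete. Three minutes at this concentration is also a standard way to induce lasting synaptic depression. Does either matter? They would if you needed a recovered baseline, a second dose or another cell from that slice. You need none of these. A cell lost during washout has already given its number.

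Could late losses still bias the diet comparison? Only if you discarded those cells, which might remove the strongest responders. Your endpoint gives no reason to discard them.

Can the drug reach the next recording? NMDA is water soluble, the rig is rinsed, and each slice is fresh, so carryover should be small. Are there enough slices? A mouse normally provides more than four good hippocampal slices, which leaves room for one exposure each.

I am fairly confident that this protocol will cost you few usable cells. Keep the solution sequence and order on about four recordings per mouse. Since diet is assigned to animals, let the number of mice needed per group set the order, and judge recording quality over the baseline and scoring minute.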